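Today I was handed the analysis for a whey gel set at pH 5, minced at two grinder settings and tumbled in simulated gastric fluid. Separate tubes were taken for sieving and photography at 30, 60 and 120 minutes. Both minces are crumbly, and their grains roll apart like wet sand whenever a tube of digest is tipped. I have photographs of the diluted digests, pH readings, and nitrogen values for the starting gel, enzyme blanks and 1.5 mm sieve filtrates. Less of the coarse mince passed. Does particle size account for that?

A hasty answer would quote the average diameter by count and make both minces look too fine, because hundreds of specks outvote the few large pieces that hold much of the protein. I need sizes weighted by area.

Can I trust photographs of diluted material? They mislead when a gel is sticky, as whey set at pH 3 can be. Small fragments then form clumps that survive tumbling and stay on the sieve, and dilution breaks those clumps before the camera sees them. For such a gel I would photograph undisturbed digest first. But these grains roll apart in their own digestion fluid. The sieve meets single fragments, just as the camera does, so the existing photographs will serve.

1. I will calibrate each image against its scale and outline the fragments, separating any that happen to touch.
2. I will convert each area to an equivalent diameter with d = 2√(area/π).
3. For each tube, I will report the area-weighted median diameter and the share of total area in fragments larger than 1.5 mm.
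4. I will confirm that rinsing was minimal and identical, and that aliquots were weighed promptly, since evaporation can inflate the nitrogen result.
5. I will calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen.
6. I will plot passage against the oversize share at each time, showing the replicates. I expect agreement in trend only, because area is not mass and dissolved protein passes unseen.
7. I will compare the pH records, since a gel set at pH 5 can pull the digest upward and suppress pepsin.

If the coarse mince consistently has more oversize area and lower passage at similar pH, I will report fragment size as the explanation. No additional imaging is needed.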